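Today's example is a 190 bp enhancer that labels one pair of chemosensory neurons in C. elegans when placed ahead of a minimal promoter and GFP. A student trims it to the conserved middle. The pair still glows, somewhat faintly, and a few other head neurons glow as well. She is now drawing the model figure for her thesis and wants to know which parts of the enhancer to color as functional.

You may want to color the middle and leave the ends gray. But she has shown only that the middle works alone. Put it between mutated ends, at the original length, and it may be completely silent. Deletion and substitution create different spacing and junctions. And notice those extra neurons! Her pair may be glowing through a broad activity that the whole enhancer controls differently.

So she should take the shortest fragment that remains specific as her reference. She deletes the left flank, the right, and both. Then she replaces the left, the right, and both with unrelated DNA of equal length. Each time, she scores the pair separately from other neurons.

Suppose the replacements go dark. Did she accidentally build a repressor site? That is less likely if each end silences independently. She checks with a second replacement sequence and intermediate native truncations, examining several independent, marker-positive lines beside the reference.

We have too little evidence to say how often these tests disagree. Until she runs both, those ends should be labeled "unresolved."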